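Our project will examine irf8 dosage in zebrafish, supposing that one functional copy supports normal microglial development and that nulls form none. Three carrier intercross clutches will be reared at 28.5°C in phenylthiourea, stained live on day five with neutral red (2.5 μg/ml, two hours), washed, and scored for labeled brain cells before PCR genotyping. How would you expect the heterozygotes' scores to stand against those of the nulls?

I'll follow the dye from the water to the count. Neutral red crosses membranes uncharged and becomes trapped in acidic compartments, so lysosome-rich microglia stay conspicuous after washing. Phenylthiourea suppresses the melanin that could hide them, and any side effects are shared by all the siblings.

Could nulls contain microglia that simply stain poorly? That would matter if I were proving absence from staining alone, but the premise is that they form none, consistent with irf8's role in macrophage development. To erase the contrast, heterozygous microglia would have to lose nearly all dye uptake, and I see no reason for that in normally developed cells.

Could the dye label something else in nulls? Uncleared dead neurons and excess neutrophils are candidates, but neither usually produces the intense, clustered staining of microglial lysosomes. I would allow for an occasional stray spot, far short of a normal population. Genotyping afterwards then separates heterozygotes from their similar-looking wild-type siblings.

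I expect heterozygotes to score far above nulls, with roughly a few dozen labeled cells per brain, mostly over the optic tectum and comparable to wild type, against zero or nearly zero in nulls.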